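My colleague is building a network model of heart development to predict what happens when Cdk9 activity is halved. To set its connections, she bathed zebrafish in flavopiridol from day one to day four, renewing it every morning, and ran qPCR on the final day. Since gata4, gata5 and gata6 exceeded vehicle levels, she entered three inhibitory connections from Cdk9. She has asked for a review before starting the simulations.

All three connections could have the wrong sign, corrupting the downstream predictions. Even with renewed drug, polymerase II Ser2 phosphorylation can be normal again by day four, with Cdk9 increased and an earlier gata4 drop reversed. Nor would low final phosphorylation validate them, because other CDK inhibitors can allow transcript rebound in human cancer cells while Ser2 stays suppressed.

She should assay the transcripts and phospho-Ser2 together, in the opening hours and at the endpoint. Each sign should come from the first sample whose normalised phosphorylation is clearly below that of age-matched controls.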